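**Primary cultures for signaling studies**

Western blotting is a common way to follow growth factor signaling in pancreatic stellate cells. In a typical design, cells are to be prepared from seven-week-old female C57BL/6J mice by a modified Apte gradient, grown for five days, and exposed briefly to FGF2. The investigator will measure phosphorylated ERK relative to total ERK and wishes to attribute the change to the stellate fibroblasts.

A lysate from this preparation represents a mixture, because the culture contains mesothelial cells as well as fibroblasts. Their share can approach a third, an estimate drawn from limited sequencing, with staining pointing lower.

Conventional quality control does not reveal them. Mesothelium, which forms the outer covering of the pancreas, is generally negative for EPCAM and CD45, and it expresses Fabp4, Pdpn and Pdgfra RNA just as fibroblasts do. Finding lipid droplets or retinoid in a culture does not show that it is absent. The essential measure is therefore a direct count of both populations on the day of lysis. This timing is valid whether the mesothelial cells band at a similar density or multiply from a minor carry-over.

**Selection.** Hold freshly isolated cells on ice for 5 minutes and label them with anti-SCA1-PE and anti-F4/80-PECy5. Recover the fraction that is retinoid-positive in the indo-1 violet channel, negative for F4/80 and positive for SCA1. The last criterion selects against mesothelium. Because sorting may activate the cells, unstimulated controls must also be sorted.

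**Culture.** Use 5.0 × 10^5 cells for each 35 mm dish, in DMEM/F12 containing 10% FCS and 1% antibiotics, and reserve an aliquot for chamber slides. Renew the medium on days 2 and 4. Stimulate and lyse the unpassaged cells on day 5.

**Staining.** On that same day, treat the slides with 4% paraformaldehyde for 15 minutes, followed by 0.4% Triton X-100 for 5 minutes. Incubate at 4°C overnight with antibodies against the mesothelial marker GPM6A and the fibroblast marker SCA1. Follow with secondary antibodies for 2 hours at room temperature and a nuclear stain. Process a mesothelial positive control in parallel.

**Scoring.** Divide the GPM6A-positive count and the SCA1-positive count separately by the number of nuclei, including nuclei of cells with neither marker.

For the FGF2 experiment, prepare the lysates from SCA1-selected cultures and state both day-5 fractions in the legend of each blot.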